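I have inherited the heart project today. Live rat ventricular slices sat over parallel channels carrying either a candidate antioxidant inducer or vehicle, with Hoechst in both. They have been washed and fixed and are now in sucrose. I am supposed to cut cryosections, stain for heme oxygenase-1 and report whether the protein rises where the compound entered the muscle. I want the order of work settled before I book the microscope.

My habit would be to rehydrate, stain and capture all channels at the end, but that could erase my record of delivery. Hoechst can stay put through fixation and cutting, then reach every nucleus once the section is wet, probably because leftover dye enters cells that are now all permeable. Skipping DAPI would not save it, and neither would a quick picture in PBS. I need the map while the sections are dry.

I will photograph the dye in the intact slices, then cut serial sections at right angles to the channels. Frozen slides will warm in a sealed box of desiccant to guard against condensation, then air-dry in the dark.

That means two microscope bookings. In the first, I will scan whole sections with no buffer, mountant or coverslip, recording dye and outline. Nothing gets wet until I can see the lanes and the labeled delivery surface. In the second, I will image the same sections after immunostaining, with a counterstain if useful. Should one get wet early, its dry neighbor can supply the map.

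I will align by edges and vessel holes, since aligning by heme oxygenase-1 would assume my answer. Then I will transfer lane centers from the dry scan and compare compound with vehicle, using stained area divided by tissue area in strips of identical width and depth. The bands must match the channel spacing and my photographs, and alignment error must be far below strip width.

I cannot call the muscle between lanes untreated. I will request an isolated lane at the top dose and set future spacing from the reach of its response. Measuring dye penetration would need separate tissue, frozen promptly without fixation.

The spreading is a qualitative observation from tumor tissue, with unknown speed, so I will image a spare heart section dry and again wet.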